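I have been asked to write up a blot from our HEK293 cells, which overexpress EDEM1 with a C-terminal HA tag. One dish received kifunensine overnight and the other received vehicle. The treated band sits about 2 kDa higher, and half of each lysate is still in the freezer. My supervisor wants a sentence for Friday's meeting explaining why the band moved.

My first thought is mannose. At 162 Da per residue, five glycans keeping one to four extra residues each would add 0.8–3.2 kDa. But EDEM1 sheds its signal sequence slowly, and keeping that would add roughly 2–4 kDa. My shift fits both. Overexpressed EDEM1 can also stay shifted without its N-glycans after long, high-dose treatment. The evidence for that is thin, so I need to check our own material.

I will denature both lysates, incubate each with and without PNGase F, and run all four samples on one gel, with the digests adjacent. Once I have confirmed complete digestion, I can subtract the remaining gap from the original gap to estimate the glycan share.

If the digests line up, my sentence will credit N-glycans. If they stay apart, it will say that mannose retention alone does not explain the shift, with delayed signal cleavage as an unproven possibility. Should the digest not be ready by Friday, I will report slower migration that could reflect either glycan or polypeptide processing.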